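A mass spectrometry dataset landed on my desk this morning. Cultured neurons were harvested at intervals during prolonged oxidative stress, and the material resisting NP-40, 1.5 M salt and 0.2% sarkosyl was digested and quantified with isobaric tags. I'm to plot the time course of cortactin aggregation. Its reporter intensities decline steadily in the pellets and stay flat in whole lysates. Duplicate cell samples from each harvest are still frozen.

A quick plot labelled "aggregation" could have its slope pointing the wrong way. Cortactin binds F-actin, and these washes are gentle enough to leave filaments behind. After digestion, working and aggregated cortactin yield the same peptides, so release from the cytoskeleton could easily outweigh a rise in rare aggregates.

I'll look for actin peptides in the existing pellets first. Then I'll pilot a tougher extraction with Triton, 1.6 M sucrose, a 16-hour salt and DNase incubation, and 0.5% sarkosyl. I'll accept it only when actin falls to the level of my blanks and a known aggregate, processed in parallel, is still recovered. Leftover actin means stronger washes, while a lost aggregate means weaker ones.

The frozen duplicates will then give me total, mild and stringent measurements at every harvest, and the aggregation curve will come from the stringent ones. I don't know that cortactin will reverse, since the precedent is slim, but this comparison will test it. Today's plot gets captioned as possible loss of cytoskeleton-bound cortactin, with a note that aggregation is still unknown and might be rising.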